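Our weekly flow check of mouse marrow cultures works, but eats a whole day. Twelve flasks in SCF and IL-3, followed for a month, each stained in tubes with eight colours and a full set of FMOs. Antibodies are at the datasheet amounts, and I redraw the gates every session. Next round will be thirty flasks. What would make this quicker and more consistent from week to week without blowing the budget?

I'd move to 96-well plates, titrate the antibodies, and stop running every FMO every week. Thirty flasks should then fit into about half a day, probably for less antibody than you use now.

- Titrate once, using five or six twofold dilutions on fresh marrow mixed with older cultured cells. Many antibodies work at a quarter of the datasheet amount or less.
- Stain about 200,000 cells per V-bottom well in 50 µl of master mix, after Fc block, for 20 to 30 minutes at 4°C. Wash twice with 200 µl, spinning at 400 g for 3 minutes. Mix the cocktail on the day, with Brilliant buffer if you use multiple BV dyes.
- Run full FMOs on the first session, then keep only the two or three for dim or smeared markers. Make them and an unstained well from that week's pooled cultures, pooling separately for conditions that look different.
- Fix your detector settings and check them against the same bead lot each week. Reuse the compensation after a quick check, redoing it after a service or a new tandem lot.
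- Build one gating template and apply it to the whole batch. Adjust gates only when the controls justify it, and for all flasks together.
- Freeze aliquots of one marrow preparation and stain one each session, so you can distinguish staining drift from biology.

Use a plate loader if you have one. Otherwise, transfer to cluster tubes with a multichannel. About 20,000 live cells is plenty unless you're following populations below 1%.

Expect these cultures to become largely mast cells by weeks three to four, with rising side scatter and background. Set voltages and scatter gates with an old culture to hand, and include FcεRI, since mast cells otherwise pass as Lin-negative, c-Kit-positive progenitors. They can also bind antibodies nonspecifically, which an FMO can't show. From week two, set any lineage gate on a well containing the full panel with matched isotypes replacing the lineage antibodies. If that background is high, try titrated heparin alongside the Fc block in all wells.

Before scaling up, run your current twelve flasks both ways once. If the day is still too long, seed the thirty in two staggered batches with conditions balanced between them.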